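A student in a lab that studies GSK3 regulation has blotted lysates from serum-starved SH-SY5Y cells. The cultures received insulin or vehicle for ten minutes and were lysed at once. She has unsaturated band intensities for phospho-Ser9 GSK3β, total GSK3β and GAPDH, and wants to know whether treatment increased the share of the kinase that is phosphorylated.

Most people would first divide phospho-Ser9 by total GSK3β, and here that is right. The phospho signal scales with loading × abundance × phosphorylated fraction, while the total signal scales with loading × abundance. Their quotient therefore tracks the fraction.

Caution is needed after prolonged CHIR99021 exposure, such as 10 µM for 24 hours in these cells, which can lower total GSK3β and raise the quotient without adding phosphorylated protein. These cultures had only ten minutes of insulin, too brief to change abundance appreciably. She should calculate (phospho/total) with insulin divided by (phospho/total) with vehicle.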